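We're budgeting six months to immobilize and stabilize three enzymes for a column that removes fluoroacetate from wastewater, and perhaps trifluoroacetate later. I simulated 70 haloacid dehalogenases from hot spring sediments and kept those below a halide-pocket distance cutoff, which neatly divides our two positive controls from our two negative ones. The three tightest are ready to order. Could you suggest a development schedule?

Your cutoff rests on just four controls, which can easily separate by chance. Across this family, simulated pocket size does not reliably track defluorination, so you could spend six months stabilizing enzymes that only dechlorinate. Phylogeny offers no dependable replacement, and specificity involves residues outside the active site, including the C-terminus.

Use the first two weeks to reselect from all 70. Collect as many assayed homologs as possible, negatives included, and make a full-length, structure-aware alignment. Encode the variable positions as one-hot features and train a 1,000-tree random forest. Evaluate it against nearest-homolog prediction with whole clusters left out. If neither works, pick a broad spread of sequences.

By the end of month two, assay about a dozen candidates, mostly diverse ones scoring above 0.8, plus a few lower scorers because the model is only lightly proven. Confirm fluoride release from purified proteins by ion chromatography. Give months three through six to immobilizing and stabilizing the best three.

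Keep trifluoroacetate out of your commitments. These scores do not predict its cleavage, so test it directly and expect a negative.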